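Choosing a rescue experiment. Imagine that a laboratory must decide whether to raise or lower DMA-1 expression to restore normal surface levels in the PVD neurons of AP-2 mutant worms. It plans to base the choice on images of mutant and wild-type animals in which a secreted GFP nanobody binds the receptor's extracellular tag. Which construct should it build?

Brightness alone could point to the wrong construct. AP-2 loss weakens this reporter, inviting extra expression, yet the membrane may already hold ample receptor. Green records past as well as present exposure, and most of it probably comes from internalized DMA-1. Diminished synthesis, delivery or nanobody supply could also account for the weakening.

Measure the surface pool first. Put pHluorin on the endogenous receptor's extracellular domain, apply a short pulse of membrane-impermeant acid to accessible neurons, and compare the quenched signal between genotypes. Raise expression only if that signal is low, and lower it if high.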